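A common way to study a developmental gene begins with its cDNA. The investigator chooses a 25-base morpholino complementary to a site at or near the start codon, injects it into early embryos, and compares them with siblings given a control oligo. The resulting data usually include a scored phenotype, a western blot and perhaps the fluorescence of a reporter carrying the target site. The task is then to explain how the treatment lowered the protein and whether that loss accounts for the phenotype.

A cDNA conceals the introns that a morpholino encounters in the nucleus. An oligo intended to stop translation may therefore disrupt splicing. Protein falls in either case, and an intronless reporter cannot register a splicing defect, so the endogenous RNA must be examined.

1. Align the target with genomic sequence, obtained by PCR if necessary. Where it crosses an exon–exon junction, count the consecutive matches on each side. About 12 can be enough to cause retention of the intervening intron. A target wholly inside an internal exon can cause skipping, even at the start codon or in the 5′ UTR.

2. Perform RT-PCR on embryos given the phenotyping dose. This is the decisive step. Place primers in the exons flanking the junction or, for an internal exon, in its two neighbours. Add an intronic primer for long introns.

3. Compare the bands with their predicted sizes. Retention gives the normal length plus the intron, and skipping gives the normal length minus the exon. Partial inhibition leaves a normal band as well.

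4. Authenticate any larger product, since genomic DNA and ordinary pre-mRNA mimic retention. It must persist after DNase treatment, disappear when reverse transcriptase is omitted, and exceed the level in control-injected siblings. Sequence abnormal products and look for premature stop codons.

5. Quantify correctly spliced RNA relative to a reference transcript. Nonsense-mediated decay can leave the abnormal band faint despite a substantial knockdown.

6. Reproduce the phenotype with a non-overlapping morpholino, and check splicing in close paralogues. Even unrelated genes can be mis-spliced.

Some morpholinos leave splicing unchanged. Evidence for retention at split targets is narrow and establishes neither its frequency nor a minimum match, so each oligo needs its own test. It does not implicate short matches far from splice sites. Intronless genes and already spliced maternal messages are not susceptible.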